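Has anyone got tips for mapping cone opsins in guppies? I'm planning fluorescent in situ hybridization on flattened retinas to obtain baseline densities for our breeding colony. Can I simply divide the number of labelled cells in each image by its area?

Best answer: Each spot requires a cone to stay attached, retain its RNA, bind probe and be detected. In the anemonefish Amphiprion akindynos, such counts are generally lower and more erratic than morphological ones. Whether guppies behave likewise is an open question.

Hybridize one eye with a probe that fills a recognizable cone type, and only fix its partner. Compare labelled counts with counts by shape in matching fields, including dim regions and allowing for shrinkage. If they agree, use that probe's densities. If labelling falls short, take that type's densities from unhybridized retinas.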